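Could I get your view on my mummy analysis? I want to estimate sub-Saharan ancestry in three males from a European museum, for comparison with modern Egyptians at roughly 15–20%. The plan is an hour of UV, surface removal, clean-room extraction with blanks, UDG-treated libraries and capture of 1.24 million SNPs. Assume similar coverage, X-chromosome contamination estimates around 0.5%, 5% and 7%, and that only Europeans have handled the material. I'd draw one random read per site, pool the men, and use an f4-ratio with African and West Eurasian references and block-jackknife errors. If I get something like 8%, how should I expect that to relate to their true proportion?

My first thought is the modern DNA in two of the men, since 5–7% sounds uncomfortable. With similar coverage and one random read per site, each man contributes about equally, so pooled contamination is around 4.2%. An f4-ratio is linear in allele frequencies, and European contaminants carry essentially no sub-Saharan ancestry, so I expect the estimate to be about 0.96 times the truth. An observed 8% then corrects to roughly 8.3–8.4%.

Could I be underestimating that dilution? To turn a true 15% into 8%, nearly half the reads would have to be European. The X-chromosome estimates are far below that, and female handlers would actually make them overstate autosomal contamination, because they contribute two X chromosomes per genome. Even 7% in all three men would only bring the corrected figure to 8.6%.

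I also wonder about the references. If the West Eurasian source poorly represents the men's non-African ancestry, or itself carries African ancestry, the estimate could move by a few points, and the jackknife would not reveal it. That could matter more than contamination, but sensible references are unlikely to erase a gap of 7–12 points. I would run modern Egyptians through the same ratio on the same SNPs, so that much of any offset is shared.

So I would read 8% as a good estimate of these three men's average sub-Saharan ancestry under your reference model, biased downward by only about a third of a percentage point from contamination. That is probably well inside the jackknife standard error, which I would roughly put at one to two points with decent coverage. I would keep all three samples and conclude, provided the interval bears it out, that these men had less sub-Saharan ancestry than modern Egyptians, at about half the proportion.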